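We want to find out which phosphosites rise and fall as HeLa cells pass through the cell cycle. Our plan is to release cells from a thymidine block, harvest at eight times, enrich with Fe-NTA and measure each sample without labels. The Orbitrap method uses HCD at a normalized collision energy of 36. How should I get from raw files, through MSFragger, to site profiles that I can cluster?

The usual route treats phosphate as a variable modification, but at your energy much of it falls off, and spectra that could feed your profiles go unmatched. Searching it purely as labile offsets yields about 30% more matches, and even beats combining the two approaches by about 15%.

Take out variable phosphate and switch on labile mode, with S/T/Y offsets of 0, 79.96633, 159.93266 and 239.89899 Da. Use delta mass localization, a −18.01056 Da fragment remainder and neutral loss removal, with no diagnostic or peptide remainder ions. Report shifts as variable modifications and apply Percolator at 1% FDR.

Summed offsets cannot place multiple phosphates, so follow with PTMProphet in lability mode, omitting phosphoric acid loss.

Extra matches need not mean extra sites. On a few runs, including a mitotic one, compare variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3, counting matches, peptides and confident sites for singly and multiply phosphorylated peptides separately. Keep 0:3 if it leads without losing sites, and otherwise use the best remaining split. Then quantify and cluster the confidently localized sites.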